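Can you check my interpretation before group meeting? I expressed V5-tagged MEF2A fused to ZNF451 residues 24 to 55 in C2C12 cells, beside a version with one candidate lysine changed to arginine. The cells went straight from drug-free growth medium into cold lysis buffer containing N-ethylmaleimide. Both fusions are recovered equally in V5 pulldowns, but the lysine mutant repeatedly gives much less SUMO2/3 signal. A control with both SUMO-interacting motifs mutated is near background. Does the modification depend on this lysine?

Yes, that is the natural reading. Reduced modification with steady protein levels can mislead when cells have received a proteasome inhibitor. MG132 can suppress conjugation by this module, probably because SUMO2/3 becomes locked onto other proteins. Your cultures were drug-free, so that explanation does not apply. Your background control is also sound, because it disables both motifs, whereas disabling one can leave activity in cells.

Finish the analysis in the normal way. For each pulldown, divide SUMO2/3 intensity by V5 intensity using unsaturated exposures. Express the lysine mutant's ratio relative to the parent fusion's within each replicate, and show the double motif mutant alongside. Confirm that the bands are SUMO conjugates by checking that they disappear after four hours with 5 µM ML792. Then report that much of the modification depends on this lysine, making it a likely acceptor site.

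Continue harvesting without MG132. Experience with it is mixed across laboratories, so if you ever consider it for faint residual bands, first compare treated and untreated wells.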